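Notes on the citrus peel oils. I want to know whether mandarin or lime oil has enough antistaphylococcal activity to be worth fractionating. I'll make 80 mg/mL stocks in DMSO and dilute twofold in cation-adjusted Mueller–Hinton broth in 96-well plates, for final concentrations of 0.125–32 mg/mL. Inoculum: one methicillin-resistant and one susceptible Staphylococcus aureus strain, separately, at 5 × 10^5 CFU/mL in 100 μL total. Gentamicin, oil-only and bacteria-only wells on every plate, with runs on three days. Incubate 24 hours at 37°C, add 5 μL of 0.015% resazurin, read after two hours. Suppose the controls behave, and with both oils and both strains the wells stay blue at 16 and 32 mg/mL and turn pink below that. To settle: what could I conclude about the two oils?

First, what else is in the blue wells? Reaching 32 mg/mL from an 80 mg/mL stock means that stock makes up 40% of the well. At 16 mg/mL it is 20%, and at 8 mg/mL it is 10%. The stock is roughly nine tenths DMSO, so those wells contain about 36%, 18% and 9% solvent.

S. aureus generally tolerates a few percent DMSO, slows at around 10%, and stops growing at very roughly 15–20%. The solvent alone could therefore put the colour change exactly where I see it. Getting the same cutoff with two different oils and both strains fits that explanation too.

My controls cannot separate the two effects. Gentamicin shows that inhibition is detectable, oil-only wells check sterility and dye interference, and bacteria-only wells show growth without solvent. None exposes bacteria to DMSO alone.

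I need to repeat this with an inoculated DMSO series matched to every dilution, and deliver the oils differently. I could disperse neat oil in broth with about 0.5% Tween 80, keeping any DMSO at or below about 1–2%, with a matching vehicle control.

From the result as described, I could say only that neither oil prevented growth at 8 mg/mL or below, even with solvent present. I could not report 16 mg/mL as either oil's MIC or rank the two. The inhibition is probably largely due to DMSO and gives me no reason to fractionate either oil.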